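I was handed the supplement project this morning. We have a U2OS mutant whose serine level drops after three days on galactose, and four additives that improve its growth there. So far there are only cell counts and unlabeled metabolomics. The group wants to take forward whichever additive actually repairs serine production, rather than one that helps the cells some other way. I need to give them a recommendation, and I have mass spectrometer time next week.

A metabolic block that develops over days can survive a few minutes of glucose. That frees me from tracing with galactose or glutamine, which would probably label 3-phosphoglycerate (3-PG) too weakly for me to tell partial repair from none.

I will keep the parent, the untreated mutant and the four supplemented cultures on unlabeled galactose for 72 hours, aiming for equal final cell numbers. Then I will drop concentrated [U-¹³C₆]glucose into the wells as they are, with no medium change, and quench triplicates at 10 and 30 minutes. First I need a pilot to find the least glucose that labels 3-PG well.

My readout is M+3 over total M+0 to M+3, corrected for natural abundance. An additive could alter 3-PG labeling itself, so I will inspect that first and, if necessary, divide by it as a rough fix. I will recommend whichever brings phosphoserine and serine labeling closest to the parent's, provided unpulsed pools recover too.

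This only compares how the cultures route fresh glucose, and it has not been widely tested. If the untreated mutant labels normally, glucose may be masking the defect, and I cannot rank anything this way.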